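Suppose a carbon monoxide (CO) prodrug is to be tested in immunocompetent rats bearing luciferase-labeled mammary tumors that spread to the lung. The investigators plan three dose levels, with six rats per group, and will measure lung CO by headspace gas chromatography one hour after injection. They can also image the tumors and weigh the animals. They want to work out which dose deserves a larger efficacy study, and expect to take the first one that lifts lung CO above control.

Begin with what makes up a reading. Assume that it is the sum of the rat's own CO, whatever the drug still contributes at one hour, and assay error. Subtracting the control mean removes the average background but leaves the scatter between animals.

With standard deviation s and n animals per group, the difference between means has standard error s×√(2/n). Detecting an addition Δ with 80% power at the two-sided 5% level requires Δ to be about 2.8 standard errors. Rearranging gives n ≈ 16×(s/Δ)². If s were 1.5 pmol/mg and Δ were 1, each group would need about 36 rats. Six would usually miss it.

Nothing in this calculation requires an effective dose to leave a large Δ. In immunocompetent mice with breast cancer lung metastases, intravenous CO-116 can slow growth without a measurable one-hour rise. Masking by the body's own CO is the likely explanation, though unproven. Some other models do show a rise, so the pattern needs checking in rats.

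Now derive a measure of benefit. Assuming roughly exponential growth, log tumor signal is linear in time:

ln(signal) = a + b×day + c×treatment + d×day×treatment.

Code each dose as 1 and its matched CO-depleted product as 0, so that the comparison accounts for the rest of the molecule. Controls grow at rate b and treated tumors at b + d, making a negative d the evidence of slowing.

Image weekly for two to four weeks, monitor weight, and fit by generalized estimating equations clustered by rat, since repeated images are correlated. Measure CO early and at one hour, with a tissue-free blank and a CO-spiked homogenate. Repair the assay if either fails, and give CO a supporting role only if it tracks response across doses.

Selection by response is a workable choice, without proof that it beats other methods. Commit beforehand to advancing the lowest tolerated dose with meaningful slowing and a 95% interval for d wholly below zero, confirmed by histology.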